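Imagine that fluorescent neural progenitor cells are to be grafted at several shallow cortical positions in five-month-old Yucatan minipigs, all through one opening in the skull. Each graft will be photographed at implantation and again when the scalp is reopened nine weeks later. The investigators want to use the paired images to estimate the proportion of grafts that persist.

A graft appears in the second image only if it remains fluorescent and remains in view. Therefore:

Grafts that disappear = grafts that lose their signal + fluorescent grafts that are hidden.

Treating every disappearance as graft loss sets the second term to zero. Yet after viral injections in young minipigs, lateral sites end up under bone within 1–3.5 months, while medial sites stay visible. The observations are limited and the cause is unsettled. They concern viral labels, but bone would hide a graft too, so check each graft's position directly.

To keep the second term small, graft toward the midline side, avoiding the sagittal sinus and cortical vessels. No safe margin is known, so map each graft against those vessels and use a revisable window.

To eliminate the term, locate every graft at reopening. Where bone covers one, extend the hole and resecure the window before imaging. Where an exposed graft is dark, look for an opaque membrane, remove it if present and fit a new window. Calculate persistence only after these checks.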